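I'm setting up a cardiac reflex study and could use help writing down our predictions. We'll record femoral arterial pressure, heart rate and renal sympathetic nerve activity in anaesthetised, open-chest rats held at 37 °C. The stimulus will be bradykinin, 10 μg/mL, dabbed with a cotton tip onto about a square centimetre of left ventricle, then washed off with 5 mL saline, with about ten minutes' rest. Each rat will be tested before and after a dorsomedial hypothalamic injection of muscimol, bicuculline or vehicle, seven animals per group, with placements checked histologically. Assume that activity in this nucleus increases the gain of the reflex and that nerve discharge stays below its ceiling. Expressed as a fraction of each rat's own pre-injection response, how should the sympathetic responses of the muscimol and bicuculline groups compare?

Epicardial bradykinin activates B2 receptors on cardiac sympathetic afferents, reflexly raising renal nerve activity and arterial pressure. Muscimol activates GABA-A receptors and quiets hypothalamic neurons, whereas bicuculline blocks those receptors and releases the neurons from tonic inhibition.

Repeated bradykinin can desensitise or sensitise afferents, but brief exposure, a rinse and ten minutes' rest generally allow reproducible responses, and the peptide is rapidly degraded. All groups also share the same schedule, so any residual change would scale their ratios similarly and show up in the vehicle group. It would not reverse their order.

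Given your assumptions, the muscimol group should have an after/before ratio below one, and the bicuculline group a ratio above one, with vehicle near one. Resting discharge will probably rise with bicuculline and may fall with muscimol, so take each response as the increment above its settled prestimulus baseline. You can write the prediction as muscimol < vehicle < bicuculline, with the size of the differences left for the experiment to determine.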